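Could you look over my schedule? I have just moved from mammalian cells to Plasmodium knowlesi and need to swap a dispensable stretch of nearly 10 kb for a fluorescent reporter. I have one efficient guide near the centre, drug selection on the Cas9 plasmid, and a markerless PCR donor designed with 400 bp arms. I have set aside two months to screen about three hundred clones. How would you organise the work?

Start by rebuilding the donor with arms of 800 bp or longer, and you will probably need only about ten clones. Your mammalian experience overstates the cost of distance here. Even 5 kb from one cut, such arms should leave around half the survivors edited, several times what 400 bp offers, so hold off on extra guides.

Allow two to three weeks for regrowth. Because this forecast has limited backing, measure the fluorescent fraction, p, yourself. Then genotype at least ln(0.05)/ln(1 − p) clones for both junctions and absence of the deleted stretch.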